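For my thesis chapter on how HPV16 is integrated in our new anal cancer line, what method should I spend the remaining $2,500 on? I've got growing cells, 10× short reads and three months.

I'd spend it on Oxford Nanopore whole-genome sequencing, using one PromethION flow cell at a core facility. HPV16 integrations often involve concatemers and rearranged host DNA, and long reads can connect those pieces while also giving you CpG methylation. Allow roughly $1,200 to $1,800 including the library, but get a quote and turnaround time now.

1. This week, align your short reads to a combined human and HPV16 reference. Viral depth and split reads will give you approximate total copy number and candidate junctions, although 10× can miss some.
2. Extract high molecular weight DNA from about five million fresh cells, using wide-bore tips and no vortexing. Aim for 5 to 10 µg, mostly over 50 kb, and freeze spare pellets from the same passage for DNA and RNA.
3. Request short-fragment depletion, a PCR-free ligation library and methylation calling. Aim for 20 to 30× coverage and a read N50 of at least 30 kb, with washes and reloads to maintain yield.
4. Align with minimap2, call structural variants with Sniffles2, and inspect the HPV-containing reads individually, because assemblers can collapse repeats. Include reads with no host sequence. A virus-only tandem array has just two host junctions and can go unnoticed alongside a mapped virus-host array, even when viral and flanking copy numbers roughly match.
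5. Spend about $300 confirming junctions by PCR and Sanger sequencing and checking E6/E7 expression. Hold the rest for one follow-up, and aim to have data by week six.

If the quote is too high, adaptive sampling on a MinION is a cheaper option when your short reads already identify the locus. Target HPV16 plus a few hundred kilobases on each side. HPV capture sequencing is better if you only need breakpoints or can't get long DNA, but it won't order the repeats.

If the array outruns your reads or looks circular, use the reserve for metaphase FISH with HPV16 and flanking probes. Tandem repeats and extrachromosomal circles can give identical junctions, and your growing cells let you see which you have. If you find both virus-only and alternating reads, choose a Southern blot instead, since nearby arrays can merge into one FISH spot. An enzyme that cuts the virus once divides the signal between head-to-tail copies at 7.9 kb and junction bands, while a noncutter checks for episomes.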